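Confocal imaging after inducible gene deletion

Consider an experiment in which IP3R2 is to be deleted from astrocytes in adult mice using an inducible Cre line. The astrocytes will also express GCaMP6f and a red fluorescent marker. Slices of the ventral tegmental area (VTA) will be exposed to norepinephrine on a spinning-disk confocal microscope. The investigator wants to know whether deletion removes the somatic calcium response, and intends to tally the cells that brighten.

A tally gives a weak response the same weight as a strong one. This matters in whole-body IP3R2 knockouts, where two-photon imaging of young adult VTA slices can show norepinephrine activating most somata. The main change is in the trace: large oscillations give way to a maintained rise of about one third the height. Inducible deletion and confocal imaging may give other proportions, but the pattern is good reason to check for a surviving response.

Begin with control animals. Laboratories differ on whether wild-type VTA somata respond at all, so the response must be demonstrated in the preparation at hand. Should it be missing, use hippocampal slices as a positive control and leave flat VTA knockout traces uninterpreted.

Once controls respond, handle both groups alike. Select somata by a signal that does not depend on calcium, so that quiet cells are included. A two-photon instrument allows this with GCaMP excited at 820 nm, and here the red marker serves the purpose. In 1 μM TTX, record GCaMP for three baseline periods of two minutes each, and then during three minutes of 10 μM norepinephrine.

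Express each cell's fluorescence, F, as (F − F0)/F0, taking F0 from before the drug. A moving baseline can climb with a maintained rise and subtract away the very signal being sought.

Start a one-minute analysis window when the whole field passes two standard deviations above its baseline mean. Within that window, accept as responders the somata that pass four standard deviations above their own baseline means. Measure each responder's maximum and area under the curve, and note whether it oscillates or holds a plateau. Leave out peak frequency, since a plateau has no reliably separable peaks.

Responding cells alone do not show that deletion failed. Verify deletion independently, and describe its effect through the height, area and form of the responses.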